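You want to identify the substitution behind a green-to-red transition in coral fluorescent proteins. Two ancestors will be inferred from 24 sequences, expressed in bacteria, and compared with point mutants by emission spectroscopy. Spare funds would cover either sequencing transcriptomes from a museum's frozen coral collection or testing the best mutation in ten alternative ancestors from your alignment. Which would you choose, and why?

Model answer: The ten ancestors have a common source, and checks with a common source repeat its errors. Antibodies from different suppliers can similarly agree on a wrong blot band, probably because they recognise overlapping parts of the protein.

Here the source is a small alignment. If the sampled corals gained a reddening residue independently, every reconstruction could assign it too early, and ten red mutants would lend false confidence to that history.

I would choose the transcriptomes, because a mutation that recreates a transition need not have occurred during it. Whether that applies to these corals needs checking. I would sample within each lineage, favouring early branches, include close outgroups, and rebuild the tree and ancestors. I would name a likely cause only if it remained on that branch and reddened the revised older protein.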